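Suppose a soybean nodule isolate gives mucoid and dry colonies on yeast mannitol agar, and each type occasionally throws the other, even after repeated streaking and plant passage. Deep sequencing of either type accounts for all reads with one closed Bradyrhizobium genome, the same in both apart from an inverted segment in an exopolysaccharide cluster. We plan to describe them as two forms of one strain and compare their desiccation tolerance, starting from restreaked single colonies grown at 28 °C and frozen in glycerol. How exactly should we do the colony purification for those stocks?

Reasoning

The first thing I'd want to exclude is a passenger. Streaking works when a colony grows from one cell, and rhizobial slime can carry a second organism through repeated plates and even through nodules. That could mimic switching and would call for washing and dispersing the cells before plating. But your deep sequencing assigns every read to one genome, and a partner abundant enough to explain either colony type should have appeared. An organism that resisted extraction is a remote possibility when both types yield Bradyrhizobium and differ at an exopolysaccharide locus. A reversible inversion explains the observations well.

Could sticky clumps still mix the two forms? Occasionally, but the inversion will regenerate a minority even in a colony founded by one cell, so detergent washes or further rounds of purification would buy little. Switching could also blur the comparison if it were rapid, yet you get recognizable colonies that only occasionally throw the other type. I therefore expect each stock to be dominated by the form you picked.

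I'm confident that ordinary purification is enough. Streak each form on yeast mannitol agar at 28 °C and wait until the morphology is clear, usually seven to ten days. Pick well isolated, unsectored colonies, say three per form to serve as independent replicates, and restreak each once. Grow a typical colony from each plate in yeast mannitol broth to late exponential phase, add glycerol to about 20 percent, and freeze aliquots at minus 80 °C. Plate a dilution at freezing to record the proportion of each form, and start each desiccation experiment from a fresh aliquot.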